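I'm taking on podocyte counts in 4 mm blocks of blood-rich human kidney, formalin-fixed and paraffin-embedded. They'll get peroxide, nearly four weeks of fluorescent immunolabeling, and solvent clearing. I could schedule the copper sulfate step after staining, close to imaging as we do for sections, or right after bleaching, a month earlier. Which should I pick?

Treating late feels fresher, but it puts my signal in the path of something chosen for killing fluorescence. Such agents can hit more than their target. In cleared blocks, copper can suppress the antibody signal along with the blood, probably by affecting bound dye. I'd overlook faint podocytes and report a loss that isn't there.

I'll treat early, since the autofluorescence stays down for weeks anyway. Once the peroxide is washed out, the blocks get 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours away from light. Antibodies wait until I've done two hour-long PBS washes and an overnight one.

Reports from other groups are inconsistent, so I'll first image paired pieces with and without pretreatment, plus no-primary controls, at one exposure. Blood should dim and labeling should hold, in outer and central glomeruli alike.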